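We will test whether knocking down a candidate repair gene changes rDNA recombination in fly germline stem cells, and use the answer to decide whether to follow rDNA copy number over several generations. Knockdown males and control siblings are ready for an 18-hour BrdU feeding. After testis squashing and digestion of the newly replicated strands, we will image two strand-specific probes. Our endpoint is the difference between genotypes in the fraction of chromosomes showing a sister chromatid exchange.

A quick comparison using standard 45% acetic acid squashes could count preparation damage as recombination and send the follow-up in the wrong direction. Within minutes, that fixative can cause BrdU-independent signal, probably through breaks that admit exonuclease III to parental strands. Since exchanges could be either simulated or concealed, we cannot assume that the error cancels between genotypes.

1. **Both groups will be fixed for 4–5 minutes in 13% acetic acid/4% formaldehyde**, containing 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water per milliliter.
2. Males of each genotype kept on BrdU-free food will undergo the complete procedure. The artifact's size is unknown and the recipe rests on experience, so scoring will wait until these controls are practically free of signal.
3. If they fail, we will repeat the preparation with less acid, seeking clean controls and scorable spreads.
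4. In accepted batches, we will confirm that unexchanged chromosomes carry one color per sister, then divide exchanged by scorable chromosomes for each genotype.

Only the difference from those batches will inform the decision on the copy number study.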